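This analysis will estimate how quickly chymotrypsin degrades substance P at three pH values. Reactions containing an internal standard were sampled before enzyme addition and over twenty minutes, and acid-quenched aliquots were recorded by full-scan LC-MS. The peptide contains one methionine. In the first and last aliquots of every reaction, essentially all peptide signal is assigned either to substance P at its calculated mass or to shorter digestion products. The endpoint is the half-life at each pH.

Disappearance curves arise whenever molecules leave the mass being followed, whether through hydrolysis or chemical modification. For methionine peptides, the modification of concern is oxidation, which produces uncleaved species 16 or 32 Da heavier. Where these accumulate, their areas must be pooled with the parent's to avoid overstating proteolysis. Here, the opening and closing spectra of the enzyme reactions themselves show only one full-length species. Oxidation is thus negligible, and the unmodified parent alone will be quantified.

Ion chromatograms will be extracted for a fixed set of abundant parent charge states. Their combined area will be divided by the internal standard area, and each ratio will be scaled so that the pre-enzyme sample equals 100%. Each reaction will be fitted separately to P(t) = 100 × exp(−kt), with residuals inspected for departures from first-order behavior. Product traces will be plotted alongside to confirm that loss coincides with digestion.

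Half-lives will be reported as ln(2)/k with confidence intervals. Any condition showing no measurable decline will be described as such, without a fitted half-life.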